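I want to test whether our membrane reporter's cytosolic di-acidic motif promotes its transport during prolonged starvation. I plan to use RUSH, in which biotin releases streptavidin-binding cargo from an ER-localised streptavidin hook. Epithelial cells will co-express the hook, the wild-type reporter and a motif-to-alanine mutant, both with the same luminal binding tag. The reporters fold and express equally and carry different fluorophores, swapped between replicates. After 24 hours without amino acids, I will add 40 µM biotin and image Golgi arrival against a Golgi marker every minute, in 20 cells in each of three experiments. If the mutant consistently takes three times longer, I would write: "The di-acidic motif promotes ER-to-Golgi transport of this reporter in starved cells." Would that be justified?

The first thing to consider is what 24 hours without amino acids does to the assay. Starvation can reduce synthesis, alter ER exit sites and change the Golgi, all of which could slow transport. However, your two reporters share each cell, so they experience the same machinery and the same degree of starvation. If one still arrives later, that difference needs an explanation specific to the cargo. Depletion of the reporters might make imaging harder, but you would see that directly.

Could the difference lie in release from the hook? Both reporters have the same luminal tag and see the same biotin at the same moment, while the mutation sits across the membrane in the cytosol. At 40 µM, biotin is in large excess, and any delay in its entry is shared. That would tend to shrink the ratio between arrival times.

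A misfolded mutant could be held back by quality control, but you have established equal folding and expression. Differences in fluorophore brightness, maturation or acid sensitivity are covered by the swap. Starvation could also send some reporter to lysosomes near the Golgi, but you are scoring arrival after biotin addition against a Golgi marker, and a pre-existing lysosomal pool would not mimic that timed wave.

Co-expression raises one more possibility, which is that the reporters associate and the wild type carries the mutant along. That would hide a difference, so it cannot explain a threefold delay. Competition for the export machinery might enlarge the gap, but the wild type would be winning because of its motif, which is your claim. One-minute sampling should resolve such a delay in a process taking several minutes or more, and consistency across three experiments provides independent replication.

Finally, your sentence says that the motif promotes transport in starved cells. It does not claim that the effect is specific to starvation or identify a binding partner, so it needs no fed comparison or mechanistic experiment. With that result, the sentence would be justified, and you should go ahead as planned.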